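When a score responds to an incidental trait, groups that differ in that trait can seem to differ in the property being measured.

In super-resolution microscopy, a scarce protein appears as faint, scattered dots. The noise probably drags down its correlation with a membrane marker, so a protein that merely becomes more abundant can seem to have moved onto the membrane.

In dopamine transporter scans, brains are scaled to a template and a fixed number of the brightest voxels is averaged. Scaling leaves small-headed people with an oversized target region, so only its bright core is sampled and binding reads high.

**Exercise**

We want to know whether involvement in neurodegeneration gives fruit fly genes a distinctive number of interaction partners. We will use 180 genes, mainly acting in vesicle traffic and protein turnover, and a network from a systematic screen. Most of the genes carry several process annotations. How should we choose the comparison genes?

**Solution**

The list is selected for one property but is rich in others that affect the score. Function stands where abundance and head size stood. If these processes are well connected in flies, random controls will exaggerate the link with disease. Human networks give reason to suspect this, and systematic screening would not prevent it.

Head size can be corrected by formula, but overlapping functions call for non-disease sets of the same functional composition. Matching on degree would only erase the measurement. Start with 180 random annotated non-disease genes. Because each brings several annotations, propose single swaps, keeping those that lower the summed squared count differences across several dozen broad terms. Stop at zero or 100,000 proposals, confirm a plateau, and repeat for 1,000 sets. Compare partner counts against both these and unmatched sets.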